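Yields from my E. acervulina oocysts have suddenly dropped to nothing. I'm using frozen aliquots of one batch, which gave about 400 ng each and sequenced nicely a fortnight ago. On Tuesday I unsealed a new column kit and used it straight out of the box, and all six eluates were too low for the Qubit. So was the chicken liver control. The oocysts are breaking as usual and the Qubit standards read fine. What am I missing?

Most likely the ethanol hasn't been added to the new kit's wash buffers. They usually ship as concentrates, and without it the DNA washes off the column, which explains the liver failing too.

- Check the bottles, add the stated volume of 96 to 100% ethanol, and tick the lids.
- If that was done, check whether the binding step needs alcohol and whether the proteinase K needs reconstituting.
- Test on liver alone before thawing more oocysts, alongside the old kit if any remains. If only the correctly prepared new kit fails, ask for a replacement lot.

If you kept Tuesday's flow-throughs, particularly the first wash, you may recover the DNA by precipitating with sodium acetate, ethanol and glycogen. Your frozen aliquots should be fine.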